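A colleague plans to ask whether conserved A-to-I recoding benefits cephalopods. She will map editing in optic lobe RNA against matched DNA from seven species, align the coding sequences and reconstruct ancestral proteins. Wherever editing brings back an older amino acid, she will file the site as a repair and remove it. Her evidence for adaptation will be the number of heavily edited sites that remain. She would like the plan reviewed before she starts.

The removal step should go, because it can understate adaptation. An ancestral G shows that G was once tolerated, which does not make today's editing merely a repair. A better first approach asks whether sites become genomic G as often as they should if each simply preferred A or G.

Labs disagree on whether old recoding sites turn into G less or more often than synonymous edited sites. She should compare the two in her alignments, changing the species included and then, separately, the criterion for ancestral editing. For each path from ancestor to descendant, she should then do the following.

1. Call ancestral editing with that descendant left out, since a change to G erases the signal. Require editing in two or more species off the path, at least one descended from the ancestor.
2. Count ancestral nonsynonymous and synonymous sites edited above 10% (N and S) and below 5% (Nw and Sw).
3. Assume that weak sites prefer A and that stronger unwanted editing is purged at least as well. At most NA = S × Nw/Sw strong recoding sites then prefer A, leaving at least NG = N − NA that prefer G.
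4. Measure nonsynonymous and synonymous A-to-G rates (RN and RS) at similarly conserved, unedited adenosines in edited genes. Local constraint might slow substitution, so treat positions within and beyond 200 bases of recoding sites separately.
5. Compute NA × RN + NG × RS. This is the minimum expected count, provided background rates hold at edited positions and G-preferring sites change at least at RS.
6. Simulate this null a million times with sampling error in rates and counts. P is the share of totals no greater than her observed count.

A shortfall that withstands both backgrounds and changes of species, calling rule, tree and cutoff probably reflects useful editability somewhere in the set. If it disappears or flips, she should report that dependence without an adaptive fraction. She should proceed with the restorative sites included.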